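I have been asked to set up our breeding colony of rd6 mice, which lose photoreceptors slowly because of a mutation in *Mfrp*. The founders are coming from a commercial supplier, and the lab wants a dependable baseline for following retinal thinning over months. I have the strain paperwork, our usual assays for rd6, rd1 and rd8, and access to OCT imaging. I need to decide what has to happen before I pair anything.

My first thought was to run our three assays and start breeding, but that leaves *Pde6b* rd10 untested. It has turned up in commercially sourced rd6 stock, and it sits in exon 13, so our exon 7 assay for rd1 would call a carrier wild-type. Carriers have no detachment to warn me. Two of them would give about one-quarter homozygous pups, whose outer nuclear layer would be undetectable by six weeks. I could easily blame that on MFRP loss.

The step that matters most therefore comes before pairing. I will type every founder for rd6, rd1 and rd8, then amplify *Pde6b* exon 13 separately and Sanger sequence c.1678C>T (p.R560C). Reading the coding strand, I will score C alone as wild-type, overlapping C and T as a carrier, and T alone as a homozygote.

Only rd6 homozygotes that are wild-type at the other three sites will breed. I can replace a carrier, or cross it to a noncarrier and keep the clean rd6 homozygotes. I will archive DNA and test every later import.

A panel finds only what is on it, so I will also book OCT for the first litters at four and six weeks. Detachment or severe thinning in some pups would suggest a second mutation. I must keep checking later generations, since a recessive allele can hide until carriers meet.

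If outliers stay unexplained, guessing a gene from their appearance could mislead me. I will sequence whole genomes of affected and unaffected relatives at about 30-fold coverage. For an affected-by-unaffected cross with mixed offspring, I will filter both recessively (affected homozygous, unaffected heterozygous) and dominantly (affected heterozygous, unaffected wild-type), look at coding variants first, and confirm in more mice.

The evidence for this contamination comes from a single colony, so I cannot say how likely it is here. One extra amplicon per founder will tell me.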